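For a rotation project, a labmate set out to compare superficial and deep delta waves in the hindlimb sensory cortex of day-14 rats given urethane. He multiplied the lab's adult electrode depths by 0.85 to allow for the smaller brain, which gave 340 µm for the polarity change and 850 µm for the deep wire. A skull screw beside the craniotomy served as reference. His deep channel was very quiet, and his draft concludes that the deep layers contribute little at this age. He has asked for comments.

Scaling adult coordinates is the customary shortcut, and it fails because it treats an electrical landmark as a matter of size. By days 14–16 the layers are already about as thick as an adult's. What is still missing is strong synaptic current in the middle layers, so a layer VI generator dominates and its return currents make the upper cortex positive.

Adult delta flips abruptly near 400 µm and is most negative in layer V. In these pups it turns over gradually at about 750–900 µm, in layers IV–V, and is most negative in VI. His 340 µm wire was therefore in the positive zone, and his deep wire was probably in the amplitude minimum. Its quietness cannot support his conclusion.

I would repeat the work as follows.

1. Adopt provisional targets of 200 µm for positive waves, 850 µm for the minimum and 1,500–1,600 µm for negative waves. Going deeper is the change that matters most, although the outer targets are only anatomical estimates.
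2. Replace the screw with a neck wire, because a close reference distorts the landmarks.
3. Before fixing the wires, record several pups of this age with a linear probe covering the full cortical depth.
4. Align each profile to the pia and calculate mean squared voltage at 0.5–3 Hz. Find the trough, verify opposite signs across it, and use the median depth, noting the spread.
5. Mark the tracks and assign layers after dividing section depths by √(area after processing/area before).
6. For unclear profiles, calculate current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², with depth z and contact spacing h. The sinks should be mainly deep.

He should expect much smaller signals than in adults. Some pups barely reverse, and at day 14 deep power may have no clear peak within the cortex. The suggested depths have a slim evidence base, so his own profiles should decide the final geometry.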